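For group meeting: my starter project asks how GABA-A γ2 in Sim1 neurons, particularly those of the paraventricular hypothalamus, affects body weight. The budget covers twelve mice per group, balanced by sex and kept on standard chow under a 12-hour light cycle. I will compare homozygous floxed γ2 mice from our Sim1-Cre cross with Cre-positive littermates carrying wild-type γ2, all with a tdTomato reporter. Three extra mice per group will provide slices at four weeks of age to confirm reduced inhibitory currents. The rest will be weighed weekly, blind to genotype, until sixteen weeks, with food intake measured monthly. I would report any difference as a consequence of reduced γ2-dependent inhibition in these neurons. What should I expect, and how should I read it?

Our first expectation is leaner mice, because paraventricular Sim1 neurons generally suppress feeding and we are removing some of their inhibition. That is a tentative prediction. The deletion begins during development, leaving time for compensation, and twelve mice split between sexes could easily miss a modest effect on chow.

Suppose we do see a difference. Cre and tdTomato are in both groups, so neither explains it alone, while littermates and blind weighing cover rearing and observer bias. The floxed allele differs between groups, although loxP sites without a retained selection cassette are usually innocuous. Widespread germline recombination would probably show up as red fluorescence throughout the animal. Sim1-Cre also reaches the supraoptic nucleus and parts of the amygdala, which limits our claim to Sim1 neurons collectively.

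The harder possibility is that losing γ2 early impairs the development or survival of these neurons. A depleted paraventricular nucleus could cause overeating and obesity, which we might misread as a surprising effect of disinhibition. Our slices would still show reduced currents, because we can only patch surviving cells, and four weeks says little about sixteen. Lighter mice would be ambiguous too, since altered stress or thyroid signaling could stunt growth. Monthly food intake would not resolve that, because smaller mice eat less anyway. We do not know that either problem will occur, but the weight curves could not reveal them.

We should run the cohort as planned and use the same animals at sixteen weeks to count paraventricular tdTomato neurons in matched sections, blind to genotype, and to record body length and fat pad mass. Altered fat with normal length and cell numbers would support reduced inhibition changing energy balance. If cells are missing or the mice are short, we should report an effect of developmental γ2 deletion and leave the mechanism open.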